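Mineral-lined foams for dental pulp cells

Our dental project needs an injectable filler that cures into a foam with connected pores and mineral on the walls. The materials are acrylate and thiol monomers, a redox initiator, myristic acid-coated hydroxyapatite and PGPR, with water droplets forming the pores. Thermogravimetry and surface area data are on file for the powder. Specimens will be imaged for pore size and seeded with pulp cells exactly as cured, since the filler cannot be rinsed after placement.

The absence of a rinse means PGPR must stay low, and at low doses its timing matters. Premixed with particles, it can prevent stable emulsification, probably by altering their wetting. Added after all the water, it may leave the pores shut.

1. Check the powder, because stability depends on its coating. Divide fractional mass loss at 200–600 °C by the product of the acid's molar mass and the specific surface area. Aim for 17–38 µmol/m² on particles near 50 nm, and sieve out aggregates.
2. Blend initiator and 8.5 wt% particles into thin monomers (6–7 cP), without PGPR. Centrifugal mixing at 2,500 rpm for 2.5 minutes disperses them.
3. Separately combine PGPR (2.5 wt% of monomer) with an equal mass of thiol. Deduct that thiol from the main charge to preserve the monomer ratio.
4. Prepare three portions of 1% w/v aqueous calcium chloride, together about 68% of the final volume. The salt limits Ostwald ripening.
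5. Incorporate two portions in turn, shaking in 25-second bursts by hand or on a slow reciprocating mixer. Centrifugal mixing may fail here, even if it suits your surfactant-only recipes.
6. **Add the diluted PGPR while one portion remains.** The particles should already be anchored, and the remaining water probably gives the surfactant fresh interface.
7. Add that portion, shake until uniform, and cure.
8. Inspect fracture faces by electron microscopy, since stable emulsions can cure without windows. Confirm surface mineral with alizarin red, and test pulp cells on unextracted specimens.
9. Adjust one stabilizer at a time toward the most open foam the cells tolerate. Extra PGPR opens but shrinks pores and slightly lowers viability. Fewer particles favor openness at the expense of attachment.

Other laboratories report mixed outcomes, and cell infiltration is unproven. Verify the order in your resin by comparing early, intermediate and final addition at equal dose.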